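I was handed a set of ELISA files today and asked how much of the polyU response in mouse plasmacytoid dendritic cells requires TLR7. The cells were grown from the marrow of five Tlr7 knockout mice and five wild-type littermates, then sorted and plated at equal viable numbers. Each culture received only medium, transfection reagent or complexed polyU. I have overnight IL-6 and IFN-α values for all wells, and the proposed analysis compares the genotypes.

My first question is whether anything could be inflating the reference response. That can happen when TLR7 is blocked with IRS661 and compared with the conventional 15-mer control, which can itself stimulate mouse pDCs. In that design, I would want an equimolar scramble tested on both cytokines, with and without agonist.

These cells lack TLR7 genetically, however, and neither group received an antagonist or control oligo. That source of bias is absent, and wild-type littermates are the right reference. I will use the proposed comparison.

After checking the standard curves, I will average replicate wells for each mouse and inspect the medium and reagent-only backgrounds. I will subtract each mouse's reagent-only value from its polyU value. For each cytokine, the fraction of the response lost is 1 − (mean knockout response / mean wild-type response). I will plot all ten mice and give a confidence interval, treating the mouse as the experimental unit. I do not need to order anything or run another plate.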